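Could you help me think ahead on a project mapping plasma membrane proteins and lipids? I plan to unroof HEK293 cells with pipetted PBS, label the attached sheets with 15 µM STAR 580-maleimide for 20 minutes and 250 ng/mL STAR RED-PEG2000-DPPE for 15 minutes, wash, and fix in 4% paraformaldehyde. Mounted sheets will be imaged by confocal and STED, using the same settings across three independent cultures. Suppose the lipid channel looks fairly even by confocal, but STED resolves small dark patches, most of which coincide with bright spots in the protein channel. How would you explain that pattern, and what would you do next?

The natural reading is that proteins cluster densely enough to leave less room for lipid. Confocal imaging blurs these small gaps into their surroundings, whereas STED resolves them.

Could the labels create the gaps? Energy transfer should run mainly from STAR 580 to STAR RED, dimming the protein signal, which is the wrong direction to explain your pattern. Maleimide attaches a small dye to protein thiols and is unlikely to clear lipid from a patch tens of nanometres across. The lipid probe's chemistry matters more, because its bulky PEG linker and saturated chains could exaggerate its exclusion. However, avoiding crowded protein would still mark a real domain, although the darkness would not measure how much native lipid remains.

Next, I would quantify patch size, density and lipid intensity at protein spots in each culture, compare the overlap with spatially shifted images, and use a PEG-free, unsaturated probe to see how general the exclusion is. The best explanation remains protein-rich nanodomains that exclude the lipid probe.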